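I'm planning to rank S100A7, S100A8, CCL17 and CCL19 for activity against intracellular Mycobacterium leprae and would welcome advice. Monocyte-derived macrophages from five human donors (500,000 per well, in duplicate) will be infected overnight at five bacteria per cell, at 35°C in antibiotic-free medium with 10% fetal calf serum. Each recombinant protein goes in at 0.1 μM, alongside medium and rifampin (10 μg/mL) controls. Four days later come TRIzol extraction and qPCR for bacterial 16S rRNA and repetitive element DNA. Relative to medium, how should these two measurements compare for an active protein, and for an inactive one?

The two measurements respond to different things. Repetitive element DNA counts bacterial genomes, and it persists for well over four days after death. Because M. leprae takes roughly two weeks to double, growth adds very little. The 16S rRNA, measured after reverse transcription, decays as bacteria die, so RNA divided by DNA estimates viability per recovered bacterium.

A protein could conceivably lower this signal by permeabilizing the macrophages. To mislead, however, it would have to kill a substantial share of them, and 0.1 μM is only about 1 μg/mL of these proteins. Host membrane damage by antimicrobial proteins generally requires micromolar concentrations or more, and 10% serum further blunts it. Bacteria discarded with detached cells would also take both RNA and DNA with them, leaving the ratio largely unchanged. Toxicity is therefore an unlikely explanation for a selective fall in RNA.

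Residual rRNA in recently killed bacteria could hide some activity, as could genomic DNA carried into the RNA fraction. DNase treatment and a control without reverse transcriptase address the latter, while rifampin shows whether four days allows a measurable decline. Incomplete decay would mainly compress the differences, so the ratio is a relative index of killing.

An active protein should give less 16S rRNA than medium with about the same repetitive element DNA, lowering the ratio in the same direction as rifampin. For illustration, a 16S signal two cycles later with unchanged DNA corresponds to about 25% of the medium ratio. An inactive protein should leave both measurements near medium, with a ratio near 100%. The proteins can be ranked as planned by the fall in this ratio within each donor.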